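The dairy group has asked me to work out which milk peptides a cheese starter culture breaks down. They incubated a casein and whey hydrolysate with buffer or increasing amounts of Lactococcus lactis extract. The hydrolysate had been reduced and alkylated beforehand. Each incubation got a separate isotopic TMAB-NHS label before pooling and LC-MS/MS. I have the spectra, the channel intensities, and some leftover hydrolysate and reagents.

I'm tempted to sort by signal loss, but some loss could come from labeling. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, and each vial may do so to a different degree. Alkylation should have protected Cys, but it does nothing for the other two. Rescaling whole channels won't help either, because only certain peptides suffer.

I'll look for the side products at +125.897 and +251.793 Da on Tyr and His, and +24.995 Da on Cys. Whatever turns up, my default is to set aside every peptide with any of these residues. That includes the normal-looking forms, since those are what the side reactions use up.

For the rest, breakdown is 1 − extract intensity / buffer intensity, and I want it to increase with the amount of extract. I'll request a repeat with shuffled labels, because an artifact will follow its tag.

I don't know whether these particular vials are affected. I can label identical portions of untreated hydrolysate with each, and readmit the peptides if channels match and side products are negligible. Until then, I'll report them as untested.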